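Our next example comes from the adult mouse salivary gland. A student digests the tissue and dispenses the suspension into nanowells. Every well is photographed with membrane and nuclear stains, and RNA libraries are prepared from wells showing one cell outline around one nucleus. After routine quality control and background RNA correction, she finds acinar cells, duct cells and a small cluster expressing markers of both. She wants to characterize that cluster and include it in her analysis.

Notice that every library came from a well in which she had seen exactly one cell. That determines how we read the mixed cluster.

In a droplet experiment, we usually never see what was captured. Epithelial neighbors can remain joined through digestion and sorting, taking estimated doublet rates to around 30%, well above what loading predicts. There, we would suspect an acinar cell stuck to a duct cell and compare the cluster with a synthetic average of those parents before naming it.

Here, an attached pair would have shown two nuclei, and its well would have been excluded. She already has imaging-verified isolation, so she has no reason to raise the expected doublet rate or build synthetic mixtures.

She should keep the cluster and proceed normally. She finds its differentially expressed genes, scores cell cycle, checks that it appears across animals, and describes it as cells co-expressing acinar and ductal markers. Whether those cells give rise to either lineage is a separate question, which she can address by lineage tracing.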